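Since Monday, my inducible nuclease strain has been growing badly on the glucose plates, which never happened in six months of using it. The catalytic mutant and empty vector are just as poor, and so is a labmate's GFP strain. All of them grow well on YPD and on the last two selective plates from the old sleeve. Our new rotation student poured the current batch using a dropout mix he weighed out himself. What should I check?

Check the new dropout mix first. Four strains struggling only on the new batch points squarely at the plates, and your nuclease strain is almost certainly fine. Poor growth most likely means that a required supplement is missing or underweighed, or that the powder wasn't mixed evenly.

Go through the recipe and actual jars with the student, comparing them with your strains' auxotrophies. Look for a slipped decimal, the wrong amount of mix per litre, or too little leucine, which is needed in larger amounts than most supplements. Next, check the nitrogen base, since the version without ammonium sulfate needs 5 g/L added to its 1.7 g/L, whereas the version with it is used at 6.7 g/L. Also confirm 2% glucose and ask about prolonged autoclaving, particularly if the plates look brown or soft.

If nothing stands out, spread cells on a new plate and put separate drops of each required supplement and ammonium sulfate on it. Better growth around one drop within two days identifies the shortage.

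Meanwhile, pour a small batch with commercial or previously trusted mix and restreak from the old plates or your freezer stock. Set aside any other media made with the new mix, including induction plates, and repeat anything that relied on them. Testing one plate from each future batch will catch this early.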